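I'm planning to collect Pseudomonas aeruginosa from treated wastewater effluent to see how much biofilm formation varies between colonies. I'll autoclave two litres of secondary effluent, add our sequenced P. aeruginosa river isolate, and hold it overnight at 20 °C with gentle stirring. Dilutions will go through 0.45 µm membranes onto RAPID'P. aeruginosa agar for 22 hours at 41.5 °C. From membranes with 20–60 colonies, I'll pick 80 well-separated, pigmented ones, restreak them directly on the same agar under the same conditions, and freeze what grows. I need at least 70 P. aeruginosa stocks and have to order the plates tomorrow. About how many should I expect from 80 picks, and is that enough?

Start with what can be alive in the flask. Raw effluent contains many organisms that might pass for P. aeruginosa on a selective plate, and with that material you would allow for misidentified picks. You are autoclaving it and adding one sequenced isolate, however. With a cycle suited to two litres, essentially every colony should be that strain. A stray surviving spore is unlikely to grow on this agar with the right colour.

Next, consider what changes between the first plate and the second. Selective agar at 41.5 °C can be hard on cells that have spent a night in effluent, but any such losses happen before you pick. Each colony you choose has already grown on that medium at that temperature, and you will be transferring a large number of recently grown cells.

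The membrane is the one thing you remove. Could it have sheltered cells from the selective agents? Small dissolved compounds pass through its pores along with the nutrients, so the colonies have already been exposed. Direct contact might be somewhat harsher, but even a reduced plating efficiency should leave plenty of growth from a visible inoculum. Traces of effluent on the filter are also unlikely to have supplied anything the agar lacks.

Crowding should cause little trouble with 20 to 60 colonies per membrane and well-separated picks. Even two merged colonies would both be P. aeruginosa. The remaining losses are ordinary slips, such as a missed pick or a dried plate, and you would need eleven failures, nearly 14 percent, to fall below 70.

The single inoculum does shape what the stocks mean. Their biofilm differences will reflect variation within one strain, plus assay noise, and will not describe the diversity of wastewater populations.

Expect about 78 to 80 stocks, which is comfortably enough, and order plates for the 80 picks as planned. I am very confident of clearing 70, although the exact yield is a forecast. The one check I would include is filtering some autoclaved effluent before inoculation and incubating it alongside, since the estimate rests on your isolate being the only thing growing.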